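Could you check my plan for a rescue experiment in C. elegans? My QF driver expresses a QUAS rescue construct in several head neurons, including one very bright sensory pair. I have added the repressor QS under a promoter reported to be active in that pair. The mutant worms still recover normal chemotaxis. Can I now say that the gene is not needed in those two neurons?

The natural move is to delete that pair from your expression map, but a reported promoter pattern does not guarantee enough repressor. In flies, strongly driven neurons can escape GAL80 even when they contain the promoter's native protein. QS also works by inhibiting an activator, so check for the same problem. Image a QUAS reporter in your exact strain beside worms lacking QS, identify the pair with an independent marker, and inspect their processes too. If signal persists, raise the QS dose and reimage. Residual expression there could explain your rescue.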